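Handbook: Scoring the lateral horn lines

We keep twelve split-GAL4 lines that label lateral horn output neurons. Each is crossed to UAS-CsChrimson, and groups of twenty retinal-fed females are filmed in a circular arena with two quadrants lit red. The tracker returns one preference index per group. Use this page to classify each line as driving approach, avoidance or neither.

Most people first test each index against zero, which can mislabel lines.

1. Cross empty split-GAL4 to the same CsChrimson stock. These flies can be reproducibly attracted to red light even when empty conventional GAL4 flies are not.
2. Interleave them with your lines, matching retinal, rearing and light. Evidence for the attraction is limited, so measure yours.
3. Subtract the control's mean index from each line's, and test that difference, correcting for twelve comparisons. Reliably negative means relative avoidance, even if the line itself scores exactly zero.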